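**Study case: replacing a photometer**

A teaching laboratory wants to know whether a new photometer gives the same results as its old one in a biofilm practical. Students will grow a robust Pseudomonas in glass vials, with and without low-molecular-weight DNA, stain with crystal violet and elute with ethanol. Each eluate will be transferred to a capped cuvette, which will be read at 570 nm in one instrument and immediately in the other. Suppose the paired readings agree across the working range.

**1. When do matching ethanol readings hide a real difference?**

They do so when the groups being compared leave different amounts of dye in their vessels. In robust Pseudomonas biofilms on glass, growth with low-molecular-weight DNA increases that residue while the ethanol reading stays near the control value. A claim about the DNA's effect on attachment therefore needs a second elution with 10% acetic acid.

**2. Can leftover dye distort the comparison in this case?**

It cannot, because each pair of readings comes from the same liquid in the same cuvette. The laboratory is asking whether two instruments agree about dissolved dye. Any stain left in a vial is equally absent from both readings, whether it is held by a dense ring of cells or by trapped DNA.

**3. What should the laboratory do?**

It should use the ethanol eluates as planned, blank each instrument with ethanol, and examine the difference within each pair of readings. Given agreement across the working range, it should accept the new photometer as a replacement for the old one.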